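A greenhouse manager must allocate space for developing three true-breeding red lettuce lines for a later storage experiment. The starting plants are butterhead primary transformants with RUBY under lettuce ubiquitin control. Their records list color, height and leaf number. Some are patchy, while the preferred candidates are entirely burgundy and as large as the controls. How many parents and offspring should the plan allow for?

Start with how a homozygote arises. Both egg and pollen must carry the insertion, so S selfed seeds from a single-locus parent yield S/4 homozygotes on average.

Normally S is a thousand or more. For entirely burgundy plants, use 0–50, since they appear largely male sterile despite normal size and yellow pollen. The expectation falls from about 250 homozygotes to a dozen at best, and possibly zero. Three lines therefore require at least six parents. Retain patchy plants too, as they generally seed and can have uniformly red descendants.

Because the eggs still function, outside pollen can save a line. Stagger wild-type sowings, rub their pollen on the red plants' stigmas from the first flowers onward, tag those heads, and gather them about a fortnight later. Leave the rest to self. Expect tens of progeny, and allocate space from filled seed counts. Crossed carriers are hemizygous, so homozygotes would take another generation.

Next, a gamete misses all k unlinked insertions with probability (1/2)^k. Crossing involves one such gamete, giving a pigmented fraction of 1 − (1/2)^k. Selfing involves two, giving 1 − (1/4)^k. Around 40–50 cross offspring per line distinguish one half from three quarters. Include pinks as carriers, tally patchy seedlings apart as likely silencing, and genotype greens when too many appear.

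Finally, two thirds of selfed carriers of a harmless single insertion are hemizygous. Thus n red offspring contain no homozygote with probability (2/3)^n, about 4% for eight. Test their progeny, but allow for keeping hemizygotes, since homozygotes are not assured with this cassette.

If paler color is acceptable, increase S by using the Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator. Avoid the silencing-prone 35S. The seed range is thinly supported, so verify survival and yield in your cultivar.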